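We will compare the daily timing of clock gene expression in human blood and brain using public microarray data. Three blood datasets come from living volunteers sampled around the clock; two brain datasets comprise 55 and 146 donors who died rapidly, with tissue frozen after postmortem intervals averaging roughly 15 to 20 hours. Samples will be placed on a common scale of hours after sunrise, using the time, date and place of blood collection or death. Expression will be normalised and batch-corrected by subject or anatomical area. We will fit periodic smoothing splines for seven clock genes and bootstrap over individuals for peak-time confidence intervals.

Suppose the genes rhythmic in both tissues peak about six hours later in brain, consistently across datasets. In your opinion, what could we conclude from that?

We could reasonably conclude that these clock genes peak about six hours later in the sampled brain regions than in blood, at the population level, provided the bootstrap intervals for the difference are reasonably narrow. Blood timing would therefore need an offset before serving as a guide to brain timing.

The obvious question is whether 15 to 20 hours of postmortem delay could create the shift. That would require the clock to keep running for hours after death, but its transcription and translation depend on energy that the brain exhausts within minutes of circulatory arrest. Rapid death makes the recorded time a sensible timestamp. Subsequent RNA decay mainly lowers signal and adds noise, and would have to vary strongly and systematically with time of death to move several genes by six hours in both cohorts.

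The common sunrise scale, resampling of individuals and agreement across datasets all support the comparison. Report each gene's circular phase difference with its interval, as an average tissue difference that does not establish that one tissue drives the other.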